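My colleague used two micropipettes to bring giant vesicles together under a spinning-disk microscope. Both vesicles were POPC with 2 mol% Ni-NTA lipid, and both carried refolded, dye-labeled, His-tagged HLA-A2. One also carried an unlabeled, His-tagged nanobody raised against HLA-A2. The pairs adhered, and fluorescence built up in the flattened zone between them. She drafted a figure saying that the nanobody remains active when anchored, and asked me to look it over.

The figure needs a pair without the nanobody. Each of these contacts has class I peptide-MHC on both sides, and such preparations can adhere and concentrate there by themselves. Positioning the vesicles with pipettes does nothing to remove that interaction, so an inactive nanobody could give a similar picture.

I would repeat the manipulation with HLA-A2 alone, matching its surface brightness, the suction and the contact time. For every pair, subtract background and divide the mean intensity of the flattened zone by the sum of the two free-membrane means. Two superimposed coats give 1, and a lipid dye should stay close to that value. CD58 alone provides a negative control, while CD58 facing CD2 provides a positive one.

The deciding comparison is the ratio with and without nanobody, over three or more preparations. Mark the nanobody vesicles with a distinct lipid dye so that each pairing is documented. Only an increase over the HLA-A2 baseline supports her claim. If the ratios match, this assay has not shown that the nanobody works.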